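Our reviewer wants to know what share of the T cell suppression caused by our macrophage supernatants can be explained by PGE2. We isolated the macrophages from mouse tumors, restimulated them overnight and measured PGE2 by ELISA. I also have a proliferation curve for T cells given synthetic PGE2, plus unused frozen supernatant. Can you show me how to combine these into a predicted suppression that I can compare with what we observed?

Putting the ELISA values straight onto your curve could credit PGE2 with too much suppression and hide a second mediator. Your curve describes pure PGE2, whereas the antibody may also respond to other cyclooxygenase products that macrophages secrete.

Have the unused supernatant measured by liquid chromatography with tandem mass spectrometry. The essential requirements are a known PGE2-d4 addition before extraction, about 2–3 ng per mL, and proof from standards that PGD2 elutes apart from PGE2. Request blanks and recovery spikes as well. A standard curve converts the PGE2/PGE2-d4 area ratio into an amount, and dividing by the volume extracted gives ng/mL.

Multiply that by 2.84 and by the fraction of supernatant in your T cell wells to obtain nM. Read the predicted suppression at this concentration and compare it with the observed value, remembering that mediators need not act additively.

Findings on kit bias differ between groups, so show the reviewer both measurements on matched aliquots. With ELISA alone, call the prediction a probable upper estimate of what PGE2 could do by itself.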